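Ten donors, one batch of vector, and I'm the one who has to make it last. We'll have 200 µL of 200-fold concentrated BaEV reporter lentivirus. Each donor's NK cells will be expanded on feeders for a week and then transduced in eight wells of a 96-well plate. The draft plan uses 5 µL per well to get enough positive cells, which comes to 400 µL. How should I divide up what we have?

Most people would halve the dose and accept fewer cells, or order an enhancer to make up the difference. I can do better by thickening the medium to 3 centipoise (cP) with methylcellulose. That beats most commercial enhancers, and there is no extra gain from using both.

The draft dose is expensive for what it delivers, since a fivefold step in vector buys only about twice the transduction. Going from the usual 0.8 cP to 3 cP buys around five- to eightfold, with no detectable harm to survival or killing. So 1–2 µL in thickened medium ought to match or beat the planned 5 µL. Eighty wells would then use 80–160 µL, leaving at least 40 µL for a pilot and repeats.

I'll make 3% methylcellulose in IMDM, using the 56 kDa grade. To find the working percentage, I can use published values or run dilutions through a capillary viscometer at 37°C. Viscosity is about 0.69 × sample time / water time, and I want to land on 3 cP, as the benefit drops above it. The stock needed is final volume × working percentage / 3. I must count the cell suspension and vector in that final volume.

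Each well gets 100,000 day-seven cells in about 200 µL, with polymer, vector and 100 U/mL IL-2. After 24 hours I'll wash with warm medium and put the cells back into expansion. I'll count live positives on day nine, because an early reading would make my budget look better than it is.

For the pilot, I'll split one donor between plain and thickened medium at matched, non-saturating doses, starting with 1 and 2 µL. This also gives me a titration on NK cells, which is a better guide than a HEK293T titre. If I see no improvement, I'll verify the viscosity and try nearby percentages, and budget for plain medium only if those fail. Otherwise I'll confirm the gain in the next donors and divide the batch at the lowest dose that supplies enough cells.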